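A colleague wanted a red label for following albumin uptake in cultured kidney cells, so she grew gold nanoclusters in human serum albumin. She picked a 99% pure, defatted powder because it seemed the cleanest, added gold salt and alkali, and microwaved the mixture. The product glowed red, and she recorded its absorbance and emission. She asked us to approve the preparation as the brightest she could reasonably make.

She was right to insist on purity, which matters most when buying the protein. Defatting is a separate property, however, and it may have cost her some light. In bovine albumin, bound fatty acids modestly increase cluster quantum yield, and restoring palmitic acid to the defatted protein improves it by around a quarter. That benefit cannot be assumed for human albumin, so she should test it before we approve.

She should divide a fresh batch into four portions and immediately add 0, 1, 2 or 6 moles of palmitic acid per mole of protein. Separate syntheses are unnecessary, because the bovine clusters respond even after they have formed. A portion containing 10 mg of albumin needs about 0.23 mg for the top dose, or 15 µL of a 15 mg/mL solution in ethanol. Every portion must receive the same total ethanol.

At matched ages, she should compare integrated red emission divided by absorbance at the excitation wavelength. A steady rise with dose would justify supplementing. If she prefers no additions, she should try an equally pure, non-defatted grade.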